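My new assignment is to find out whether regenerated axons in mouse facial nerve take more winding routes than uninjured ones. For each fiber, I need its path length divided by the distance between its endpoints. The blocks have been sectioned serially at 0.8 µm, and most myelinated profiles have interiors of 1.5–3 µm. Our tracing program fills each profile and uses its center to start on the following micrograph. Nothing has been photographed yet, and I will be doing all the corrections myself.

Most people would photograph alternate sections, since only centerlines are needed. But below about 4 µm, slight wandering or misalignment pushes the carried seed outside the axon. Halving the images more than doubles failures per step, leaving me roughly a third more corrections before I can calculate any ratios.

I will therefore image and trace every section. That penalty rests on limited evidence, so before skipping anything I would trace the same representative axons over one short stretch at full, half and one-third sampling, and compare total stops.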